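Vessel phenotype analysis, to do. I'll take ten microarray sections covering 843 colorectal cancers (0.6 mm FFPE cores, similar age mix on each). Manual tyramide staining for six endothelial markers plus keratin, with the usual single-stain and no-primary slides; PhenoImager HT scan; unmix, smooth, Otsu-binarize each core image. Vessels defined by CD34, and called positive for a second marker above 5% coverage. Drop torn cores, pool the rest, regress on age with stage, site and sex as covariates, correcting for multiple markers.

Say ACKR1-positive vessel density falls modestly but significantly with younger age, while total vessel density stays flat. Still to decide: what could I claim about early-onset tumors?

Manual tyramide staining will vary somewhat across ten sections. To create an age trend, though, that variation would have to track patient age, and each section carries a similar age mix. Thresholding each core separately also absorbs much of any overall brightness difference. What remains should mainly add scatter, so pooling is reasonable.

I could claim that tumors from younger patients have a modestly lower density of ACKR1-positive vessels, after adjustment for stage, site and sex. With total CD34 vessel density flat, this points to a shift in vessel phenotype, with a smaller venule-like share in early-onset disease. I'll report the association per decade of age, with its confidence interval.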